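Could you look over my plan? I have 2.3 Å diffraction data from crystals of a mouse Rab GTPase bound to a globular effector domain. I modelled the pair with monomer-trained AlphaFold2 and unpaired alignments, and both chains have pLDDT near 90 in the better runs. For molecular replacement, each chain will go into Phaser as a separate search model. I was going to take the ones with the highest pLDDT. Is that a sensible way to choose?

Yes, go ahead. Confidence becomes a weaker guide when you rely on the predicted arrangement of two chains, since both can fold well and still be docked wrongly. For that purpose I would use Rosetta interface energy after constrained relaxation, checking it on known complexes because labs have had mixed results. But you are searching with each chain separately. The predicted arrangement is thrown away, and your diffraction data will position the proteins. You need accurate individual folds, which is what pLDDT helps you find.

1. Select the best copy of each chain by its own mean pLDDT. The two may come from different predictions.
2. Trim residues below about 70, and inspect the within-chain PAE for parts that should be searched independently.
3. Convert the pLDDT column into estimated B factors, for example with phenix.process_predicted_model.
4. Search for both components in Phaser. Look for clear translation peaks, sensible packing and a higher log-likelihood gain when the second is added.
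5. Refine while watching R-free, and rebuild the switch regions and interface from the density.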